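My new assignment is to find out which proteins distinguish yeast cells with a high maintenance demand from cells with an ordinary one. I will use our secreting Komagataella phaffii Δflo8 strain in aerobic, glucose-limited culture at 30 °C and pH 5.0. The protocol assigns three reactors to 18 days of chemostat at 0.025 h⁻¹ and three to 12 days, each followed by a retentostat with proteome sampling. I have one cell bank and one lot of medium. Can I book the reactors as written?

The 18 days make me pause. With this strain at this dilution rate, waiting that long instead of 12 days almost doubles the glucose spent on maintenance once the cells are retained, and it reduces viability and biomass yield. That spoils an experiment when someone wants healthy cultures near zero growth, or when an unplanned wait gets mistaken for the effect of a strain or product.

My job, though, is to examine the high-maintenance state itself. The long hold is my treatment, and the 12-day reactors are its controls. Shortening it would remove the very contrast I have been asked to sample.

So the design stands. I will inoculate the long-hold reactors six days ahead from the shared bank, so that all six switch on one day with the same medium lot. I will follow viability, fit maintenance from viable biomass accumulation in each reactor, and keep the two groups distinct when I compare proteomes. I am booking three reactors for 18 days and three for 12, as the protocol says.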